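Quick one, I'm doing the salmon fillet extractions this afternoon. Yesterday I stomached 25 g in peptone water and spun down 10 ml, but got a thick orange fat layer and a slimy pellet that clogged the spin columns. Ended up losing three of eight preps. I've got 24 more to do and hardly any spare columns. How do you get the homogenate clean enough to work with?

Add a slow spin to remove tissue before pelleting the bacteria, and keep everything cold so the fat lifts off.

1. Stomach for only 30 to 60 seconds, in a filter bag if you have one. Otherwise, let it settle and strain through sterile gauze.
2. Chill about 15 ml on ice for 10 minutes, then spin at 200 to 300 × g for 5 minutes at 4 °C.
3. Pipette 10 ml from beneath the fat into a fresh tube, avoiding the sediment.
4. Spin at about 10,000 × g for 10 minutes, or 4,000 × g for 20. Pour off and wipe the wall with a sterile swab.
5. Resuspend in 1 ml of cold PBS or saline, move to a clean tube and spin at 13,000 × g for 3 minutes. Repeat if it is still greasy.
6. Lyse as usual, with a full proteinase K digestion. Spin at top speed for 3 minutes before adding ethanol or binding solution, and load only the clear liquid.

Try two samples first. If the lysate is still stringy, halve the input and digest longer. If a column clogs, spin it longer and harder before giving up on it.

Freeze a spare pellet from each sample so a failure only costs a column. Note the protocol change too, since the slow spin loses some attached bacteria and yesterday's preps may differ.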